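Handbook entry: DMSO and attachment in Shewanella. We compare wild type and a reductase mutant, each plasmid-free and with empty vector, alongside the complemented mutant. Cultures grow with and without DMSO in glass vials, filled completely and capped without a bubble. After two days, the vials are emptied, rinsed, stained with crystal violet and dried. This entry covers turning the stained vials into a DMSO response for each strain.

These vials have no air–liquid interface. In open wells, an empty vector can thicken the ring at that interface enough to hide a twofold response arising on the bottom, so the regions need separate assessment. Here that ring cannot form, and ordinary extraction is appropriate.

1. Dissolve each vial's entire stain in the same volume of 30% acetic acid, because all of it represents submerged biofilm.
2. Read at 590 nm and subtract a processed blank to remove background.
3. Divide treated by untreated values within each strain, so that each has its own baseline.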